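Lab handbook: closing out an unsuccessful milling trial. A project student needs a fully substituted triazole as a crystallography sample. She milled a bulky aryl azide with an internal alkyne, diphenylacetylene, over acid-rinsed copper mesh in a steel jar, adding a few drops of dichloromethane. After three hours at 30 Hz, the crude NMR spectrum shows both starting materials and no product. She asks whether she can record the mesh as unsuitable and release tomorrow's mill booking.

Record the mesh as unsuitable for this pair and release the booking.

1. Confirm the alkyne's identity from its label and spectrum, because the decision rests on it. Ordinary copper-catalyzed click chemistry proceeds through a copper acetylide, which requires a terminal alkyne. Diphenylacetylene cannot form one.
2. Skip further mesh trials. A short run can mislead when a bulky azide reacts sluggishly with a terminal alkyne, such as a propiolamide. There, one equivalent of sodium ascorbate and 6–8 h of milling can raise the yield severalfold, possibly by supplying more Cu(I). Here, more Cu(I) would still have no terminal alkyne to act on.
3. Rinse out the jar and recover the starting materials by chromatography, since they are intact. Dispose of the mesh under the local rules for azide-contaminated waste.
4. Enter the reason as a mismatch between substrate and catalyst, so that later readers do not dismiss mesh for terminal alkynes.
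5. Look up a route suited to internal alkynes, such as ruthenium catalysis. Try it on a small scale, because bulky aryl azides can be difficult there too.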